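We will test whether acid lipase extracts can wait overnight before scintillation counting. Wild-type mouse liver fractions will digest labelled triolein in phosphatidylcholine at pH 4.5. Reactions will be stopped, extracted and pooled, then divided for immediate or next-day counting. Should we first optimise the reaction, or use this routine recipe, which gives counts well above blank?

Comments: The substrate surface is simplified, and proteins deprived of their natural contacts often underperform. Some HIV antibodies are similarly missed by a lone envelope subunit, possibly because they favour the assembled structure. Without negatively charged phospholipids, lysosomal acid lipase works poorly, and knockout fractions can rival wild type.

That distorts comparisons between enzyme sources. Here every portion comes from one finished pool, so any shortfall is shared and cannot alter the storage comparison. Use the routine recipe.

1. Prepare 300 µM triolein with 45 µM phosphatidylcholine.
2. Incubate with 50 µg protein for an hour at 37 °C.
3. Stop, extract, pool and divide.
4. Compare immediate and overnight counts.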